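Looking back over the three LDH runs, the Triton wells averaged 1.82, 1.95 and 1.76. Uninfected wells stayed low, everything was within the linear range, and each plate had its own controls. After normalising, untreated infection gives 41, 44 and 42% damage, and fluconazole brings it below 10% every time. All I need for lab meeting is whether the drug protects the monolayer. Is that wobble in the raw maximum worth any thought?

No, that's only about 5% either side of the mean, which is ordinary variation from cell number and development time. Normalising to each plate's own controls takes care of it, as your closely matched percentages show.

For lab meeting, you can say that fluconazole protects the monolayer, reducing damage from about 42% to below 10% in all three runs. Plot the runs as paired points so that everyone can see the consistency.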